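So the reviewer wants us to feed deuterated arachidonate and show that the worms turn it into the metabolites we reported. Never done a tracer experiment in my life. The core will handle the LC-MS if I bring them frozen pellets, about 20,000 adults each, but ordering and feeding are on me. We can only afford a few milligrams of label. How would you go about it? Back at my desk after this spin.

I'd feed the label in small liquid cultures, where 10 mL at 50 µM uses only about 0.16 mg per sample.

1. Order 2 to 3 mg of arachidonate-d8, preferably the methyl ester, which worms can metabolise and may absorb better than the free acid. That advantage is uncertain in liquid, so before buying label, rehearse with both forms unlabelled and have the core compare uptake. Check with the core first that your metabolites would retain the deuteriums, since d11 suits some products better. Store it under argon or nitrogen at −20°C or below.
2. Grow synchronised worms to late L4 on ordinary food.
3. Put 20,000 in 10 mL of S medium with plenty of concentrated OP50 in a glass flask. Add label from an ethanol stock, keeping ethanol around 0.1%.
4. Shake at 20°C in the dark for 18 to 24 hours. Run three independent cultures, each with an unlabelled partner and a labelled flask without worms, because bacteria and air can also generate products.
5. Wash three times in M9 and snap-freeze. Freeze the medium too, as metabolites may be secreted.

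Send one pilot set first. You want labelled arachidonate inside the worms and mass-shifted metabolites well above the worm-free control. Deuterated peaks often elute slightly early.

If you use the free acid and uptake is poor, grow the OP50 with the label beforehand. If uptake is good but products are faint, try fat-3 mutants, which have little arachidonate of their own to dilute it.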